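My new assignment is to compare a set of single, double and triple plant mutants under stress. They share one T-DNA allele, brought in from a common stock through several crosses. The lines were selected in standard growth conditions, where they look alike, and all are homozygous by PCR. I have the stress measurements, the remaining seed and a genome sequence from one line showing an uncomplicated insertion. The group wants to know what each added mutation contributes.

Such a series is built one parent at a time, and each parent passes on its own version of the insertion region. If the stock held several versions, my lines could differ by many duplicated genes while giving the same bands. Tight linkage would simply preserve those differences, and standard conditions might conceal them. I therefore cannot extend the one sequence to the rest.

I will trace the founders and get long reads from every line, sampling the generation that was stressed. Each locus needs its own assembly. Because a duplication can outrun a read, I also need windowed depth divided by the genome median, for several hundred kilobases each way. In a diploid, roughly 1, 1.5 and 2 mean no duplication, a heterozygous one and a homozygous one. Split reads will give breakpoints and orientation.

I should also stress the parental stock and score plants individually, test any variant for cosegregation, and rebuild the key genotype with an independent allele. There is little evidence on how often relatives differ, so unsequenced lines stay recorded as having undetermined flanks.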